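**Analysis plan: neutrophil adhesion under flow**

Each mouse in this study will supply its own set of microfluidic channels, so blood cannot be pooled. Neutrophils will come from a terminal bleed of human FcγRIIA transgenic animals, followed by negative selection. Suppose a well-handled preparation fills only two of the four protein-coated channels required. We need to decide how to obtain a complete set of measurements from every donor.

**Rationale.** Adding donors would only add incomplete sets. Removing platelets before the bleed can double or triple neutrophil yield per mL in these mice, although that estimate is weakly supported. Whether it prevents the loss of platelet-bound cells or raises circulating counts is unresolved.

**Initial check.** We will measure Ly6G-positive cell numbers and their CD41-positive proportion in the input and output of one untreated preparation. Low recovery with scarce input aggregates will prompt a review of the kit and handling. Abundant aggregates will trigger a pilot.

**Pilot.** As a provisional regimen, donors will receive about 2 µg/g of anti-GPIbα or isotype antibody intravenously, several hours to a day before collection. Platelet depletion must exceed 90% by CD41. Animals will be observed for shock, thrombosis and bleeding. We will compare yield per mL, activation and adhesion, reporting individual donors because yields may become more variable.

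**Decision.** Adhesion could itself respond to platelet removal. The main study will therefore use depleted donors only if yield rises and both adhesion and activation match the isotype group.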